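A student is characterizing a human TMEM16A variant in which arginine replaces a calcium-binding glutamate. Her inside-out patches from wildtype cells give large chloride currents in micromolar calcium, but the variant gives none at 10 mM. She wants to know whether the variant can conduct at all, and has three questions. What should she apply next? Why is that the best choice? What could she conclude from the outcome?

Answer 1. She should try 10 mM CdCl₂ after the calcium series, at +60 mV, in 140 mM NaCl and 10 mM HEPES (pH 7.2) with no chelator. Because support comes from mouse single mutants, she should first compare chemically different ions on the human wildtype and variant, covering 10 µM to 10 mM for cadmium.

Answer 2. The best control is whichever activator loses least to the mutation, however it ranks on the normal protein. Strontium is tempting because it is potent on wildtype, but it binds much as calcium does and suffers similarly. Cadmium is around a thousand times weaker than calcium on mouse wildtype, yet millimolar amounts open mutants unresponsive to 10 mM calcium or strontium. Arginine mutants respond without any added cysteine.

Answer 3. A reversible current that untransfected patches lack would show that the variant reaches the surface and conducts, with defective calcium activation. It would not establish the maximal current. Another flat trace would settle nothing, since the patch might be empty or have run down.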